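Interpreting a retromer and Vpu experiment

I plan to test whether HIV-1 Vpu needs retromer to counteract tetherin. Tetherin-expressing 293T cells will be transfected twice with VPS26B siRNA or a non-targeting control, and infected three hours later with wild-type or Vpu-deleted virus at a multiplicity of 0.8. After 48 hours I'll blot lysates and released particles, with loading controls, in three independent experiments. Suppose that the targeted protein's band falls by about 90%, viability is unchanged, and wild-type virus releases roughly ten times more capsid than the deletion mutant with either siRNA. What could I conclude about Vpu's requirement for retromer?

The tenfold advantage of wild-type virus shows that Vpu still promotes release after VPS26B depletion. Extending that to retromer requires the complex to have been disabled.

Could the remaining 10% of VPS26B be enough? Possibly, but the much larger reserve is VPS26A. Retromer consists of VPS35, VPS29 and either VPS26 paralogue, and 293T cells express VPS26A, which your siRNA does not target. Even complete loss of VPS26B would leave plenty of working retromer, so you could get this result whether or not Vpu needs the complex.

To test that, deplete the shared subunit VPS35, or VPS26A and VPS26B together. Confirm loss of function with a retromer cargo, for example by showing GLUT1 diverted from the surface to lysosomes, then repeat the release comparison.

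As it stands, you could conclude only that Vpu does not need normal levels of VPS26B to counteract tetherin in these cells. Whether it requires retromer remains unanswered.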